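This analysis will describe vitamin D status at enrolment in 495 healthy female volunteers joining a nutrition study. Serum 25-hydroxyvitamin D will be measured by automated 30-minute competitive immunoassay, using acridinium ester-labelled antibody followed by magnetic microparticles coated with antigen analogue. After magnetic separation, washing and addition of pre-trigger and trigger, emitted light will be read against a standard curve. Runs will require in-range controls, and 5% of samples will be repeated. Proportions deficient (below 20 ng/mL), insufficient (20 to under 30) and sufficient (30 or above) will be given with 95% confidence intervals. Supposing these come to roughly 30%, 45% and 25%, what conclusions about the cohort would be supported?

Let's imagine our percentages turn out wrong even though every control passed and the repeats agreed. We would be looking for something reproducible that affects the volunteers' sera without pushing the controls out of range.

Starting at the light reading, we might suspect bilirubin, which absorbs in the blue region where acridinium emits. But we wash the particles before triggering, so very little remains when the flash occurs. Could it disturb antibody binding earlier? We would expect that to take markedly jaundiced serum, whereas healthy women generally have about 1 mg/dL or less. Even five misclassified samples would move a proportion by only one point, so we can dismiss this.

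Going further back, we reach release of the vitamin from its binding protein, and calibration. Processed controls can behave differently from native serum, and repeats would share any bias. How much would matter? Our percentages imply a mean of roughly 24 ng/mL and a standard deviation near 8. A plausible bias of 2 ng/mL would move the deficient fraction by roughly eight points, but we would need to under-read by nearly 6 ng/mL for half the women to be truly sufficient. That is unlikely with a validated assay in healthy volunteers, so the exact split depends somewhat on the method while the overall picture should hold.

We can therefore conclude that about 30% were deficient (95% confidence interval roughly 26 to 34%), 45% insufficient (41 to 49%) and 25% sufficient (21 to 29%). About three quarters were below 30 ng/mL, so low vitamin D status was common by these cut-offs and this assay. The intervals cover sampling uncertainty only, and the findings describe these volunteers in the season they enrolled, without establishing causes, clinical disease or prevalence among women generally.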